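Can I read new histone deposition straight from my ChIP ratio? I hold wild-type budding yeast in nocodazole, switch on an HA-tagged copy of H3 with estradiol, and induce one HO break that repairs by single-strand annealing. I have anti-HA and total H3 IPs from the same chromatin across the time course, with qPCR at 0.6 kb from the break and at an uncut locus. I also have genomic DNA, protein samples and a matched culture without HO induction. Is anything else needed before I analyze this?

Divide the HA signal by total H3 at each locus and time point, using R = (HA IP/input)/(H3 IP/input), and read it in the normal way. The samples you have are enough.

This kind of ratio can mislead when the label for new histones is H3K56ac. Sirtuins appear to remove that acetyl group so quickly at a repaired break that the trace stays level despite deposition. People following that mark need a parallel culture in 25 mM nicotinamide to catch a short-lived rise. Your label, however, is an HA tag, which is part of the polypeptide. A deacetylase cannot take it off, so you have no reason to repeat the experiment with an inhibitor.

Once you have R, finish the analysis as follows.

1. Quantify cutting and repair product in the genomic DNA, so that you know when to expect reassembly.
2. Blot the protein samples for HA to confirm that tagged H3 was available by then, at similar levels in both cultures.
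3. Plot total H3 IP/input alone. Its fall and recovery show chromatin being taken apart and rebuilt.
4. Compare R at each time with its value before cutting, and draw the two loci separately.
5. Overlay the culture without HO induction. Ordinary histone exchange puts some tagged H3 into unbroken chromatin, and this culture gives you that background at the very same site.
6. Check that any difference holds across independent cultures.

If R climbs beside the repaired break beyond its uncut background, with no similar excess at the control locus, newly made H3 was deposited there. If total H3 recovers while R stays at background, and the tag was well expressed and precipitates efficiently, report that you detected no extra incorporation of tagged H3 during repair.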